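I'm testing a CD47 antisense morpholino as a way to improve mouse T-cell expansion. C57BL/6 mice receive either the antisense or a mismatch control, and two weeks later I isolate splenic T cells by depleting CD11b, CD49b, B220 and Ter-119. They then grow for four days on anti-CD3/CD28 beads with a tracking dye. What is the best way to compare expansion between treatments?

Normally you would seed equal totals and compare overall dye loss, but that assumes both products are equally rich in T cells. Immature NK cells without CD49b, CD11b or B220 survive your depletion, and reducing CD47 can increase their numbers in spleen. They also multiply alongside stimulated T cells. Knockout NK cells do so more than wild-type ones, and knockdown cells might as well.

Before labeling, Fc-block a sample from each mouse and stain for viability, CD3, CD4, CD8 and NK1.1. Use unseparated spleen to set the gates, and express CD3−CD4−CD8−NK1.1+ cells as a share of live singlets. Seed your target T-cell number divided by the CD3+ fraction.

On day four, repeat the panel and score division only in CD4+ and CD8+ cells lacking NK1.1, since CD3 dims after activation.

If the arms differ in carryover, try adding anti-NK1.1 to both depletions and see whether the treatment effect persists. This also removes NKT cells and leaves NK1.1-negative precursors. The remedy has not been validated, so measure purity again afterward.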